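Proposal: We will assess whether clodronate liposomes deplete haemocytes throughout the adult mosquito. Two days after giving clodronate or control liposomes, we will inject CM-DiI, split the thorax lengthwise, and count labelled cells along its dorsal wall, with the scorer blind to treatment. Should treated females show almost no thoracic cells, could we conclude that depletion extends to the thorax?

Review: This conclusion rests on failing to see something in a place that the preparation itself damages. Wherever injury makes surrounding tissue take up the detection label, the resulting glare can conceal the targets, and hidden cells score the same as absent ones.

Splitting the thorax cuts the flight muscles, so surviving haemocytes will be undercounted and depletion could look complete when it isn't. Controls will be undercounted too. That doesn't rescue the design, since a few survivors could vanish entirely, and depressed control counts leave less room to measure a reduction. Blinding can't restore cells that the scorer cannot see.

The specific problem is that CM-DiI, although selective for haemocytes in an intact mosquito, also labels disrupted flight muscle, which masks cells in the thorax and first abdominal segment. Please drop the split. Label live animals for 20 minutes at 27°C, immobilise them with cold, and count a defined area through the dorsal cuticle, with the wings moved aside and the thorax uncompressed. Treat both groups identically, and confirm that cells are readily visible there in controls. Because deep cells and those under dark cuticle may still be missed, limit the depletion claim to the region that can be seen in the intact animal.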